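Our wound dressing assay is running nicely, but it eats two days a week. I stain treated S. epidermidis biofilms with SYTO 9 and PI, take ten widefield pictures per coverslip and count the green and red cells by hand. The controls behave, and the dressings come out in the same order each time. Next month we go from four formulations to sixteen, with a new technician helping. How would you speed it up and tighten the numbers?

Automate the counting first, and keep the biology as it is. Hand counting would take up most of the week at sixteen formulations, and a second scorer would add variation.

1. Fix the acquisition settings. Use the same objective, exposures and staining time, and save separate channels as unsaturated TIFFs. Take your ten fields on a preset grid so that neither of you chooses them.
2. Measure area with a Fiji batch macro, since clustered cocci are hard to separate reliably. Subtract background, apply fixed thresholds set from your controls, and exclude specks smaller than a cell. Report red area as a fraction of total stained area, counting double-positive pixels as red. Record total coverage too, because a dressing may remove biofilm as well as kill it.
3. Validate on 30 to 50 images you have already counted, spanning the full range. Look for the same dressing order and agreement within roughly five to ten percentage points. Save mask overlays for spot checks.
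4. Treat the red fraction as minimum damage, unless PI stains much extracellular DNA. Damaged cells that have lost their nucleic acids can keep a SYTO 9 rim that PI doesn't displace, passing as live in widefield and skewing even a repeatable ranking. This may not happen in your biofilms, so check your controls and each active agent once at higher resolution, ideally by structured illumination. Count hollow green rings as damaged, and rank by colony counts if they are common.
5. Put the replication into independent cultures. Use two or three coverslips per formulation on each of three days, averaging fields within each coverslip. Recalculate your old results with five fields, and halve the imaging if precision barely changes.
6. Include untreated, plain dressing, killed and reference dressing controls in every run. If sixteen won't fit in one session, split them randomly and compare each with the reference. Stain in small, staggered batches to keep timing even.
7. Have the technician process a duplicate set alongside you before the scale-up, using coded samples and a one-page protocol. Watch the rinsing especially, as it easily strips biofilm.

If imaging then becomes the bottleneck, move to glass-bottomed 24-well plates on a motorised stage, or screen with resazurin and image only the best candidates. Confocal stacks are better if thick biofilm is too hazy to threshold. Confirm your top three or four by sonication and colony counts, using a suitable neutraliser, because staining cannot resolve multi-log kills.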